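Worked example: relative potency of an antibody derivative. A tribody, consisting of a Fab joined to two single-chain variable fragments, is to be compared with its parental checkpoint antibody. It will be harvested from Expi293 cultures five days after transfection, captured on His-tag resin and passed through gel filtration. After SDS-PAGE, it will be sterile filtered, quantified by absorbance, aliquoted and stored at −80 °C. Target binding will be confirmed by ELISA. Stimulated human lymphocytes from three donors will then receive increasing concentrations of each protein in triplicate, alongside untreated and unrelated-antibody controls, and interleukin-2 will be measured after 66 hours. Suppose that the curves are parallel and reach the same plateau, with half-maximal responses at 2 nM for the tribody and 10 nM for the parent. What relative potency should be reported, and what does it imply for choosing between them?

Parallel curves with a common plateau allow potency to be expressed as a single ratio, provided the nominal concentrations reflect what the cells encounter. One concern is depletion by binding or uptake. In an assumed 200 µL well, 2 nM supplies about 2 × 10¹¹ molecules. Roughly 200,000 lymphocytes with 10,000 targets each offer 2 × 10⁹ sites, about 1% of that supply. Even ten rounds of receptor turnover over 66 hours would remove only about a tenth. Such loss, like any degradation of the tribody, would tend to understate its advantage.

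A second concern is the preparation. Aggregates or endotoxin could enhance stimulation, but mammalian expression and gel filtration make substantial contamination unlikely, and a single thaw of an aliquot should add little aggregate. An independent stimulant would also tend to change the plateau or slope. Absorbance is measured after filtration, so filter losses are accounted for, and with the appropriate extinction coefficients its error is roughly 10–20%, far short of fivefold.

Finally, interleukin-2 is consumed as well as produced over 66 hours, so the reading is a net amount. The same relationship applies to both proteins, however, and a ratio taken at equal responses largely cancels it. Nothing here is likely to create a fivefold horizontal shift.

The relative potency should be reported as 10 nM divided by 2 nM, or 5 (500% of the parent) on a molar basis, with its confidence interval across donors. The tribody achieves the same effect at one-fifth the concentration, with no increase in maximal response. That favours it for follow-up on in vitro potency. The gain belongs to the whole molecule and may reflect avidity or additional binding specificity. It does not imply a fivefold lower dose in vivo, where a protein lacking an Fc region will probably clear faster than the parent.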